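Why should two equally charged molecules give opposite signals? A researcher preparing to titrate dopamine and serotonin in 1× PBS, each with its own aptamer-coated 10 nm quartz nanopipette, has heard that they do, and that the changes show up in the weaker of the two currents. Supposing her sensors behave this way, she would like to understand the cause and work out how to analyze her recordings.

The effect is real, but its cause is unsettled. With the pipette positive relative to the bath, dopamine lowers its sensor's current and serotonin raises its sensor's current. The stronger current at negative bias appears to lack a concentration trend, though that is less certain.

Begin with the baseline. A tapered, negatively charged tip accumulates ions at negative bias and loses them at positive bias, producing a high-current and a low-current branch.

Next, add binding. The dopamine aptamer layer contracts on a flat surface, while the serotonin aptamer elongates. Suppose that contraction inside the tip both concentrates the layer's charge and slows ions passing through it. Let the denser charge reduce the low current by a fraction a and increase the high current by a fraction b. Let the slowing reduce both by a fraction m. For small effects, the fractional changes in magnitude would be:

Positive bias: S ≈ −a − m.

Negative bias: S ≈ b − m.

The terms would reinforce each other at positive bias and nearly cancel at negative bias if b were close to m. Expansion would reverse the signs, giving serotonin's increase.

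This account is only a hypothesis. Each fold might instead alter the tip's open area and charge in its own way, so shape change cannot be relied on to predict direction.

The analysis follows from the observed behavior under either explanation. Because the larger current can miss binding, sweep the whole range from −0.5 to +0.5 V. Because the changes are modest, about a tenth for saturating dopamine, repeat the blanks to measure drift and include a scrambled-sequence control. Then run ascending standards, starting very dilute, and compute S = (I − I₀)/I₀ from the sample current I and blank current I₀. She should take each sensor's sign from those sweeps and calibrate both at +0.5 V.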